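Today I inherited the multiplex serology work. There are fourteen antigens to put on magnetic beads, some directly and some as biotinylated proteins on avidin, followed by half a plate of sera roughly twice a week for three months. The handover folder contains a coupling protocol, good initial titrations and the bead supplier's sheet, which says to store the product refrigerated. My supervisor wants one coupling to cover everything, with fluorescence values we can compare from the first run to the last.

That sheet describes beads with nothing on them. Mine will last only as long as their proteins do. Sturdy antigens might manage two months in the refrigerator, but the biotinylated ones could brighten or dim sooner, each in its own way. I could not normalize that away with one number per plate.

So the important job is to get single-use tubes into the −80°C freezer on the day I finish blocking. The beads should tolerate one thaw in our usual PBS, BSA, Tween and azide buffer. For 48 wells at 500 beads each, with a quarter extra, I need 30,000 per region per tube. Thirty sets in a lightproof box will leave me spares. Leftovers will not go back in.

Will these particular proteins survive? I do not know yet. I will hold one set at 4°C and compare it with a thawed set a day later, titrating positive serum in triplicate. I want matching curves and CVs below about 10%, or else that antigen gets coupled fresh as needed.

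Long-term frozen stability is poorly documented, so every plate also gets newly thawed control serum, plotted separately for all fourteen antigens.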